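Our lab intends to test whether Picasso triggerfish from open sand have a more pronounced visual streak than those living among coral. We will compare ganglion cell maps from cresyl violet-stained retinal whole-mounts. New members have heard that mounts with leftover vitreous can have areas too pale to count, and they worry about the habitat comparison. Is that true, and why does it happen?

Yes, such mounts can stain too weakly for reliable counts. The remnants probably keep the underlying cells from staining well. Whether they also make a continuous streak look patchy is less certain, as sampling and undercounting of crowded cells could each do that.

1. Take most care clearing the central meridian. Vitreous can hold fastest there, over the streak you are comparing.
2. Record remnants and compare streak and peak staining with the periphery before counting. Normal peripheral counts do not establish that the streak is sound.
3. Treat pale areas as missing. Overlooked cells lower density by an unknown amount and could pass for a habitat difference.
4. Keep spare retinas. More thorough clearing of a replacement is the first remedy worth attempting.
5. Handle displaced amacrine cells identically in both groups. Applying a 0.76 correction to just one lowers its densities by about a quarter.

Compare the habitats using only retinas that stain evenly across the streak and peak.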